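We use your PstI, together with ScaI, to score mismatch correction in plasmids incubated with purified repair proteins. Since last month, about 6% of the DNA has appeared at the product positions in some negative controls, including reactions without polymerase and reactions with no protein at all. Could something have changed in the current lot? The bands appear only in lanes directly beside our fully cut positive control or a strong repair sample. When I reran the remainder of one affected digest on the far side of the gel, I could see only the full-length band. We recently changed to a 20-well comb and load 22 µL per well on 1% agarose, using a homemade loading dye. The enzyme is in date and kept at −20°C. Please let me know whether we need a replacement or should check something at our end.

You shouldn't need a replacement. This looks like sample spilling between wells: the bands occur only beside strong lanes, and the same digest was clean when run elsewhere. Anything the enzyme had cut in the tube would have appeared in both runs.

The likeliest cause is that 22 µL overfills the narrower wells of your new comb. Load 10–12 µL with the same amount of DNA, or pour a thicker gel. Also check your dye, since samples that are too light drift out of the well. Aim for 5–10% glycerol or 2.5% Ficoll in the final sample, and let residual ethanol evaporate after any cleanup. Torn wells can also leak, so let the gel set for at least 30 minutes and remove the comb gently under buffer.

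To confirm, load your positive control at 22 µL and at 10 µL, each flanked by wells containing only 1× dye. Bands beside the larger load alone point to overfilling. If both spill, try commercial dye in a fresh gel, and return to the old comb if that fails.

For future runs, leave an empty lane beside the positive control and load it last. Rerun any affected digests you still have rather than subtracting 6%, because spillover varies between lanes and may also have inflated weak repair samples.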